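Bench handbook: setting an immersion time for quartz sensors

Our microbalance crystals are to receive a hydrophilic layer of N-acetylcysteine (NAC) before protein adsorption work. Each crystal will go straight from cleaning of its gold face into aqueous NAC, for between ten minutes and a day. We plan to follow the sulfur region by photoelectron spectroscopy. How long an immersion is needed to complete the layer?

Sulfur bound to gold gives a peak at 162 eV, distinct from free thiol at 164–165 eV. When NAC is being coupled to ultrathin chitosan on gold, that lower peak is grounds for rejection, as it probably marks partial loss of the polymer. These crystals carry no polymer. The bond to gold is the intended product, so a growing peak means successful assembly.

1. Use separate crystals for each time, plus one kept in water. This avoids reimmersing a layer already exposed to X-rays and provides a blank.

2. Wash well with pure water and dry with nitrogen, so that dried solution is not mistaken for part of the layer.

3. Measure promptly at a fixed takeoff angle, because bound thiols slowly oxidize in air and geometry affects intensity.

4. Divide the area of the 162 eV doublet by the gold area and plot it against time. A plateau shows that further soaking adds little.

5. Adopt the shortest time on the plateau as the standard immersion.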